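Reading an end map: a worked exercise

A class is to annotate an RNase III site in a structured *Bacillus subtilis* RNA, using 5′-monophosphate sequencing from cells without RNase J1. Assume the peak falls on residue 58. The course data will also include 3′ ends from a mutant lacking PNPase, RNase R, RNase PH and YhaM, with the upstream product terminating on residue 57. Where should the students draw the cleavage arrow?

A monophosphate peak can mislead when cleavage leaves a 5′-hydroxyl, which ligation cannot capture. In *B. subtilis* without RNase J1, cuts by the nuclease EndoA and the glmS ribozyme appear two nucleotides downstream, with some EndoA peaks farther along.

In this exercise, however, the two products account for every residue. One stops at 57 and the other starts at 58, whereas a displaced peak would leave a gap. RNase III makes a monophosphate end directly, and the peak marks that end. The students should follow the ordinary rule and draw the arrow between residues 57 and 58.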